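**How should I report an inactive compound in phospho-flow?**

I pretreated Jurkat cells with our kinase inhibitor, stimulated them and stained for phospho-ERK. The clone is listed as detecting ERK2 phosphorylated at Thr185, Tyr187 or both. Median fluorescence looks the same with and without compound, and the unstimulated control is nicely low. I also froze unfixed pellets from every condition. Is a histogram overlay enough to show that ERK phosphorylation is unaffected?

ERK2 carrying one phosphate stains with that clone, just as ERK2 carrying two does. The double form could therefore fall while the single form rises, leaving your histograms superimposed.

Lyse and digest those pellets, spiking each equally with isotope-labelled versions of both phosphopeptides. Enrich with the same clone and measure by mass spectrometry, where the forms lie 79.97 Da apart. Calculate each form's fold change as (endogenous/standard with compound) ÷ (endogenous/standard without), corrected for total ERK2. Report both values before calling the compound inactive.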